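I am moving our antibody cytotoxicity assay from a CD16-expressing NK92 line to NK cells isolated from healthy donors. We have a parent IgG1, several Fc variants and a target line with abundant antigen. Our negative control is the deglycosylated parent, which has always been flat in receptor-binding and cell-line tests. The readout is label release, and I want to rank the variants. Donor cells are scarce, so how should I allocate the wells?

Give the deglycosylated antibody a full dilution series, and use effectors plus targets without antibody as your baseline. Donor cells can be tens to hundreds of times more sensitive than NK92 cells. Your control could therefore start killing around the dose where the parent plateaus and reach roughly two-fifths of the parent's lysis by 1 µg/ml. That estimate has a narrow basis, so check it in a pilot.

Rest the CD56+ cells overnight and use five per target for three hours. Test all antibodies within each donor at matching tenfold dilutions from 0.0001 to 1,000 ng/ml. Save wells afterward by dropping uninformative low doses.

Compute 100 × (sample − spontaneous release)/(maximum − spontaneous release) and deduct the baseline lysis. Deducting the deglycosylated signal could erase real Fc-dependent killing.

Rank variants by within-donor log EC50 differences and maximum lysis ratios from four-parameter fits. For curves lacking a plateau, report top-dose lysis and the shift at equal lysis. Keep your NK92 assay too, since primary cells may hide small improvements.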